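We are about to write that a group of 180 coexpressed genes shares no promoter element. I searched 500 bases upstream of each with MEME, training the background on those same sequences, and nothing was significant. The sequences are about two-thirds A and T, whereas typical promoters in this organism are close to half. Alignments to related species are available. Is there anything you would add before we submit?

Hold that conclusion until you have also searched against the organism's full promoter set. A model trained on your own sequences expects AT-rich words everywhere. Real sites of that kind, enriched by perhaps half again, may then be too unremarkable to survive a search over all possible motifs.

Begin by keeping one gene from each group of recent duplicates. Shorten the window to 200 bases to concentrate proximal signals, and return to 500 afterwards. Prepare two backgrounds, one from several kilobases surrounding your start sites and one from promoters across the genome. Run MEME identically under both, run Weeder too, and merge everything they report. Neither background is reliably the better one. If one motif dominates, mask it and rerun, hiding an equal length in the controls.

Next, locate matches to the merged candidates and to published binding matrices. Lower each score cutoff only when doing so builds the proximal peak without adding many remote hits.

Anything seen only against genome-wide promoters might simply reflect composition, so give every candidate three tests, adjusted for the number of motifs. For enrichment, shuffle the promoters 10,000 times with dinucleotides preserved. Report the real count over the shuffled mean, with p equal to the share of shuffles that match or exceed it. For position, count k sites in the proximal window and m in an equal window immediately upstream, and apply a one-sided binomial test with k + m trials at probability 0.5. For conservation, use a one-sided rank-sum test of scores within sites against the remaining promoter bases.

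Lead with motifs that pass everything, but inspect position plots for sharp peaks or GC gradients that could mislead the window test. The procedure has only narrow evidence behind it, so try it on a known element before trusting an empty result. Even then, rare or degenerate sites may remain undetected.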